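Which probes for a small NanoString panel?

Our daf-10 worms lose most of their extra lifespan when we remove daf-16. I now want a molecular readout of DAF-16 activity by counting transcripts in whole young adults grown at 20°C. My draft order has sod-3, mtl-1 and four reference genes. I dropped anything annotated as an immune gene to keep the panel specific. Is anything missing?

Put dod-24, dod-17, C32H11.4 and T24B8.5 on the order. In these animals, the DAF-16-like signature is mainly a fall in repressed targets. Expect sod-3 and mtl-1 to look normal on any instrument, so your draft risks a false negative.

Average log2 ratios of normalized counts separately for induced and repressed genes. Get specificity from genetics: on identical bacteria, compare daf-10 with wild type, and daf-16; daf-10 with the daf-16 null. Only a significantly smaller fall shows dependence. Repeat with daf-12, which also regulates several. Their attribution to DAF-16 is still indirect, so these controls matter.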